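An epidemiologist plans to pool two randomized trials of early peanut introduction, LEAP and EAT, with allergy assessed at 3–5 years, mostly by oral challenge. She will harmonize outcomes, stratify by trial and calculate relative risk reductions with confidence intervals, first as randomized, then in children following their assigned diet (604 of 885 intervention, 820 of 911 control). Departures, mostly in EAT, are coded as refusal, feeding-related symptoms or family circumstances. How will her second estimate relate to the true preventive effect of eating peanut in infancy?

The main concern is that early allergy can itself cause non-adherence. An infant who reacts to peanut stops eating it and leaves the intervention group, while a similar control infant avoids it and stays in. She excludes 281 intervention children (32%) but only 91 controls (10%), so the selection is uneven, and some refusal may also conceal symptoms.

To size this, take rough, illustrative risks of 8% in controls and 2% in the intervention arm. We would expect about 71 cases among 885 children without treatment and observe 18, a 75% reduction that exclusions cannot have created. If two cases occur among adherers and 16 among the excluded, the crude per-protocol reduction is about 96%.

Randomization limits how much of that can be selection. Assuming assignment did nothing for the excluded children, they account for 16 of the 71 expected cases, leaving 55 expected among adherers against two observed. That is still about 96%. Even halving the adherers' untreated risk to 4% gives about 92%. For the true reduction to be only 50%, their untreated risk would have to be below 1%, which is implausible when they include most of LEAP's high-risk intervention arm. Most departures come from lower-risk EAT, with its demanding six-food regimen, and many will be unrelated to peanut allergy.

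The effect among adherers does not extend to everyone, however. Infants already allergic at introduction have missed the window for prevention. If their cases made up a tenth of the untreated total, the achievable reduction would be capped near 90%.

Her second estimate will therefore probably be somewhat optimistic, but will mostly reflect real, strong protection. The effect of actually eating peanut most likely lies between her two estimates, and close to the second for infants able to eat it. She should report both, adding a complier-effect analysis stratified by trial and a sensitivity analysis that restores symptom-related departures.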